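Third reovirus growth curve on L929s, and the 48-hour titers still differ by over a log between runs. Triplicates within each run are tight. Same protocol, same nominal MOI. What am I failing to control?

My best bet is the state of the L929s at infection. Tight triplicates point to something shared within a run, and reovirus yield depends on cell density, growth phase and passage history. Use a narrow passage range and one serum lot, seed from subconfluent cultures at a fixed interval, and count a spare well to calculate the MOI.

Next is the dose actually delivered, especially at low MOI, where 48 hours may still be on the rise. Reovirus aggregates, so use well-mixed, single-use aliquots of one stock, fix the adsorption volume and time, and back-titer each inoculum.

Then consider harvest and titration. Much of the virus stays cell associated, so freeze and thaw cells and medium together three times, identically each run. Plaque assay sensitivity also drifts with the monolayers and overlay, so include a reference aliquot every time.

The quickest test is to retiter retained 48-hour samples from all three runs in one assay, with the time zero samples. If the gap closes, it was the titration. If it persists and was already present at time zero, suspect input or washing. If the starts match but the yields differ, suspect cells or harvest.

Should it still wander, run an MOI of 5 to 10, sampling at 0, 24 and 48 hours, to remove most of the variation due to spread.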